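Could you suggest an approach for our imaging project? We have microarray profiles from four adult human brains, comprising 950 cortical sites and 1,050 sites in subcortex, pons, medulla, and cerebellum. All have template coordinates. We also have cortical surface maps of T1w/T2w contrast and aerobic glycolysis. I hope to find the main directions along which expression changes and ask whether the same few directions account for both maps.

Most people would begin by deleting the 1,050 noncortical sites, expecting their distinctive profiles to drown out the cortical signal. Keep them through model fitting. When components are chosen for covariance with position, large anatomical contrasts can anchor directions that the fairly homogeneous cortex defines poorly.

1. Correct for donor over all 2,000 sites, preserving differences between structures.
2. Run partial least squares from centered expression to standardized (|x|, y, z). Cross-validate the number of components, anticipating roughly three, and try leaving out each brain.
3. Train the final model on every site. Its scores are the centered expression multiplied by its rotation matrix.
4. Now extract the 950 cortical sites and map their scores to the surface with distance weights.
5. Parcellate scores and images identically, then regress each imaging measure on all the components.

The improvement is not widely confirmed and may owe something to having more sites. Measure it yourself by rebuilding the components from cortex alone and bootstrapping the change in R². For both maps, also run spin tests and a coordinates-only comparison.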